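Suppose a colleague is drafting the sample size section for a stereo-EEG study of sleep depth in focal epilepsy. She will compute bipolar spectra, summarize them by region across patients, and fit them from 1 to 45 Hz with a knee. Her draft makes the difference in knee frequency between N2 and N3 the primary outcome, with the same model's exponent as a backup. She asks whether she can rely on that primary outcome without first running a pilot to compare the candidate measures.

Yes, she can. Her patients, montage, regional summaries and frequency range match the conditions under which knee frequency is known to be clearly lower in N3 than in N2.

The backup is the weak part of the draft. The knee-model exponent is nearly the same in N2, N3 and REM, so a study sized around it would be chasing little or no difference. A straight-line exponent does separate those stages and makes a better backup, but its effect size cannot be borrowed for the knee-model exponent.

The protocol should specify fitting log10 P(f) = b − log10(k + f^χ), calculating knee frequency as k^(1/χ), and reporting both models' exponents beside it. Whether to call the difference a true shift of the bend can be settled in the main dataset. That wording requires the knee model to hold up on BIC in each stage, with low-frequency plateaus and matching upper slopes.

She should keep her primary outcome and calculate enrollment from the smallest N2–N3 difference worth detecting, using a conservative allowance for its variability.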